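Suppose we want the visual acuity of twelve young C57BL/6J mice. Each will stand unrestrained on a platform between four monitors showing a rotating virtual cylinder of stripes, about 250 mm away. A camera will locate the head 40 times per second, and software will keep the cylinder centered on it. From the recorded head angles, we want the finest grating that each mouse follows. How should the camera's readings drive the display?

Each head angle comes from an animal watching a display that its own movement alters. The camera measures head position h, the software sets the cylinder's center c, and the mouse sees the result.

Constant spatial frequency seems to demand c = h on every frame. A head displacement d then shifts the cylinder by d at once. But mice appear agitated when the cylinder shifts too quickly, and sometimes a jerk moves the cylinder, which provokes another jerk. This disturbs the behavior being scored, though an effect on measured acuity isn't established. The shift probably startles the mouse, although jumps from tracking errors could be the real trigger.

Either candidate reaches the screen through c, so we low-pass filter that path, for example with a moving average:

c(t) = [h(t) + h(t−1) + … + h(t−N+1)] / N.

A sudden displacement now arrives in steps of d/N. Stripe rotation and the head angles used for scoring stay outside this filter.

Algebra cannot supply N, since it depends on the animal's reaction, and replayed video cannot react. With live mice, log h and c, look for jerks that follow shifts and trigger further shifts, and raise N gradually until those loops stop. Twenty frames is one workable value, spanning half a second here.

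Next, derive the cost. At frame rate f, the average lags by (N−1)/(2f), about 0.24 seconds for this window. A head moving steadily at 40 mm per second therefore leads the center by about 10 mm. The fractional error in spatial frequency is up to roughly offset divided by screen distance, so 10/250 gives 4%.

Such filtering stops the loop and gives normal acuity values, without having been shown to beat better tracking. Since its cost grows with N, choose the smallest N that ends the loops and use it for all twelve mice.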